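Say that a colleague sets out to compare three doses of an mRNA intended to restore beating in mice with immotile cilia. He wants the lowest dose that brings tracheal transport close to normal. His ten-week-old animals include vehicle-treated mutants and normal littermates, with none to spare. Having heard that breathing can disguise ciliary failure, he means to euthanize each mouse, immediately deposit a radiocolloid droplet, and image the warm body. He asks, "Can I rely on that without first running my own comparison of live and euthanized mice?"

Yes. Adult mice given a small liquid deposit in the large airways are the case this procedure suits, and it is the right choice when no pilot is possible. Immediately after death, mice with immotile cilia clear essentially nothing, while normal mice keep most of their transport. Alive, untreated mutants can clear at around four-fifths of the normal rate, leaving little room to tell the doses apart. Laboratories differ in how much masking they see, so he should check both genotypes, breathing and euthanized, before any later switch to live imaging.

He should run the dose comparison as follows.

1. Prepare the camera and tracer first. Euthanize one mouse at a time by ketamine/xylazine overdose, just before delivery.
2. Maintain the body at 37°C and insert subcutaneous alignment markers.
3. Through PE-10 tubing, slowly deliver 150 nL of technetium-99m sulfur colloid, about 10 µCi, to the same spot near the tracheal bifurcation in every animal.
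4. Start gamma imaging within about 30 seconds and continue for 15 minutes. Keep the stomach outside the counted region.
5. Express each time point as percent cleared, 100 × (1 − remaining counts/initial counts), and fit the slope over the first five minutes.
6. Divide each group's mean slope by that of the matched, euthanized normal littermates.

His planned controls will also reveal handling faults. Clearance in vehicle-treated mutants should prompt a search for droplet spread or residual beating. Very slow normal littermates call for correcting cooling, delay or cannula injury, and for abandoning postmortem imaging if the slowness persists.

He should not subtract a background rate borrowed from living mutants. Breathing contributes nothing to these recordings, and the subtraction would erase real recovery. He can go ahead with the animals he has, set his target fraction of normal transport in advance, and choose the lowest dose that reaches it.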